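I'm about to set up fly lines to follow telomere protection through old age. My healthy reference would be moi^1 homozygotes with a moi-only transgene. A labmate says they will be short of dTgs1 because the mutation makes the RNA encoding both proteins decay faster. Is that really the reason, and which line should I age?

Faster decay is only a possibility. Altered translation is another, and neither has been demonstrated. The shortage itself is established: moi^1 roughly halves dTgs1 in larval brains, and adding moi does not bring it back. Your reference flies would survive, but with reduced larval movement and wing defects in some adults before aging even began.

You can fix this without knowing the mechanism. Cross in the tubulin-driven, full moi-dTgs1 genomic fragment with both coding sequences intact, which restores dTgs1 and greatly reduces the adult defects. Age that line as your reference.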